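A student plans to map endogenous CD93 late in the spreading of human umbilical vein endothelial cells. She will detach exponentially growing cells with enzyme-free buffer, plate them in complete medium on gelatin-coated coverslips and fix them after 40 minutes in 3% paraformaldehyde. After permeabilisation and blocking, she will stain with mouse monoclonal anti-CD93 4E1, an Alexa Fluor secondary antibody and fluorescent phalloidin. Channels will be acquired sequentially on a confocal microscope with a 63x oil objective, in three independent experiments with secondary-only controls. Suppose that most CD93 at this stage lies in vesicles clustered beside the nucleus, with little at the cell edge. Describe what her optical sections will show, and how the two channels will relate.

The scales involved suit this experiment. After 40 minutes, a well-spread cell should be roughly 30–50 µm across, several micrometres thick near the nucleus and under a micrometre thick at its margin. Her objective resolves about 0.25 µm laterally and 0.7 µm axially. Vesicles of roughly 0.1–0.5 µm will therefore appear as dots, merging where crowded, and the cluster will lie some 10 µm or more from the edge. Fixation acts far too quickly to create that separation, and enzyme-free detachment avoids protease cleavage of the epitope.

One possible concern is that 4E1 recognises something else, which a secondary-only control wouldn't reveal. To change the picture, though, the cross-reacting protein would have to rival CD93 in signal. CD93 is well expressed in these cells, and nothing here suggests such a competitor, so this is unlikely. Staining CD93-depleted cells would confirm specificity if she needs that evidence.

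The other consideration is focal height. The vesicles may lie a few micrometres above the basal actin, enough to put them in different sections, so a short z-stack is useful. Sequential acquisition should keep bleed-through small, provided the two dyes are spectrally distinct.

She should see bright CD93 puncta clustered beside a dark nuclear region, often mainly on one side, with scattered dots further out and little staining at the perimeter. Phalloidin will show peripheral actin, ruffles or lamellipodia and developing stress fibres, most clearly near the coverslip. Slightly higher sections should show the CD93 cluster best, within a thinner cortical outline of actin. In the merge, the channels will be largely separate, with CD93 central and actin mainly peripheral and basal. Occasional overlap where vesicles meet filaments is expected, but there should be no strong shared rim.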